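What happens to real positives that look wrong? Antibiotic screeners score the bare patch beside a producer microbe. Sometimes, for reasons nobody knows, test bacteria survive there and are inhibited farther away, so a useful producer gets recorded as inactive.

Gene expression analysts often delete patterns that fit no pathway. Some reflect true variability, possibly from cells switching on different genes, and deleting them hides that diversity. Both habits leave only what was expected.

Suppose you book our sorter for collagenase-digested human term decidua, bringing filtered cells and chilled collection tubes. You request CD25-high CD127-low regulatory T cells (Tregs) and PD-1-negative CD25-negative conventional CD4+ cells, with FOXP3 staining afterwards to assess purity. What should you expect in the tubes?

Your request also admits only the expected appearance, so unusual members go to waste. Some decidual Tregs express CD127 and would be missed like those producers. Excluding PD-1-high cells, like deleting the untidy pattern, narrows the conventional fraction, here towards resting cells. Your tubes may look pure while representing both lineages poorly.

We suggest sorting decidual Tregs as CD25-high CD26-low, leaving CD127 gating for blood. Take conventional cells across CD25-low/intermediate, including PD-1-high cells, which are probably effectors when FOXP3-negative. Not every laboratory sees the same pattern, so first bring spare digests from several donors, surface-stained, fixed and stained for FOXP3 and Helios. We will compare how many double-positive cells each gate captures, alongside its purity.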